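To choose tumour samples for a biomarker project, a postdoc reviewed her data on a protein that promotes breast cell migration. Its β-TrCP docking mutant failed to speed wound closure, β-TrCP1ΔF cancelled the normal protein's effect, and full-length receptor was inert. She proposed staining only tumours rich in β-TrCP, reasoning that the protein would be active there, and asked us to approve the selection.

Hold the selection, because it assumes an untested ligase requirement. Both inhibitory treatments make one motif unavailable to any partner, and the inert control leaves that ambiguity intact. She should delete both β-TrCP genes, then compare normal and mutant protein against vector controls in those cells. Ligase dependence is supported if the normal protein loses its advantage and regains it when receptor is reintroduced. Continued migration after knockdown would not demonstrate independence, as a little receptor may suffice. Published evidence is narrow and inconsistent, so she must check her breast cells directly.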